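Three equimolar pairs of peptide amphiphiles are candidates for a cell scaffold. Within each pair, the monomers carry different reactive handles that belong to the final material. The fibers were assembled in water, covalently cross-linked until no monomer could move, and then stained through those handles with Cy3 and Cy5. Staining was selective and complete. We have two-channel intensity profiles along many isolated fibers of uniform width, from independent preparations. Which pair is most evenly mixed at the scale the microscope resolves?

A hasty score based on raw overlap would mistake brighter fibers for better-mixed ones. A suitable score follows from how the signals arise.

1. Let x be the local fraction of monomer A. After correcting background, bleed-through and channel alignment, the intensities are G = αx and R = β(1 − x), where α and β are brightness factors. This assumes that signal is proportional to monomer content.

2. The sum ΣGR along a fiber grows when both monomers occupy the same pixels, but it also grows with brightness and length. Dividing these out gives the zero-shift normalized cross-correlation, here without mean subtraction: C = ΣGR/√(ΣG² × ΣR²).

3. If x has mean 1/2 and variance v, then x(1 − x) averages 1/4 − v, while x² and (1 − x)² each average 1/4 + v. Hence C = (1 − 4v)/(1 + 4v). Ideally, uniform mixing gives 1 and long pure blocks approach 0.

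4. Ask what determined v. When monomers carry dyes during assembly, the dyes can alter their arrangement, which normalization cannot undo. One must then image both dye assignments and rank unlabeled mixtures by circular dichroism additivity and hydrogen/deuterium exchange. Here, however, cross-linking fixed every monomer before any dye arrived. The dyes cannot have changed v, and the handles are part of the material being judged. The existing assignment is sufficient.

5. Calculate C for every fiber, using the same pixel size and comparable signal-to-noise ratios. Plot each pair's distribution.

6. Average within each preparation, then calculate each pair's mean and confidence interval across preparations.

Go ahead and rank by mean C, leaving pairs unresolved where their difference is within its uncertainty. The highest value identifies the most even mixing at optical resolution, although shorter blocks remain invisible.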